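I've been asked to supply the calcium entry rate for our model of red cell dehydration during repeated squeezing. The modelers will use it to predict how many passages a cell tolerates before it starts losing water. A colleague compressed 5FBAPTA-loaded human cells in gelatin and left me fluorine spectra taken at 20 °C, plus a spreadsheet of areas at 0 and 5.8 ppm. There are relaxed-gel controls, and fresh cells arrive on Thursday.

Whatever bias is in my rate will pass into their prediction, so I first need to know whether those two columns contain all the trapped calcium. I doubt it. In red cells there is a third signal near 7.3 ppm, attributed to calcium-loaded chelator stuck to protein, and at 20 °C it is smeared flat. It could hold about a third of the chelated calcium. With too low an entry rate, the model would probably make the cells look more durable than they are.

Could the loss cancel in the ratio? No, because the missing material belongs on the bound side. Could I just scale the 5.8 ppm area by 1.5? That would show the modelers how much it might matter, but the share is too loosely known to serve as a calibration. I'll mark the old bound fractions as probable lower bounds and measure it properly.

Here is my plan for Thursday.

1. I'll gas the cells with carbon monoxide to make the hemoglobin diamagnetic, then load about 4 mmol of ester per liter of cells for 100 minutes at 37 °C.
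2. I'll keep a starting aliquot and repeat the compressed and relaxed incubations under the original conditions.
3. I'll remove the gelatin and wash with calcium-free saline, so that neither escaped chelator nor medium calcium contaminates the result.
4. I'll freeze-thaw the cells and collect fully relaxed spectra at 37 °C. Warming and lysis together are what bring out the broad line.
5. I'll fit free (F), bound (B) and protein-associated (P) areas, inspecting the baseline myself, and take f = (B + P)/(F + B + P).
6. I'll spike in a known quantity of the potassium salt to get C, chelator per liter of cells. The change in fC over time gives each group's flux.

Since the assignment is only inferred, I also want to see P rise in an ionophore sample and the three areas match the load. I must tell the modelers that this is net uptake, which omits anything the pump has already expelled.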